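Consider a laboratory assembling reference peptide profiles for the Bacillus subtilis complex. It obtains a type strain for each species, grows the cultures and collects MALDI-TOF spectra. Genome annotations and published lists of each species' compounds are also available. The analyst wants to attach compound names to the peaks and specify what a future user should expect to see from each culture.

A peak requires that a strain has the genes, makes the product, and leaves enough in the sampled fraction to be detected. Each requirement leads to part of the procedure.

1. Genes establish only potential, which is the most important limit. The standard B. subtilis laboratory strain lacks lipopeptides because its activating enzyme, Sfp, is defective. Type strains can also carry clusters without detectable products. Species lists therefore overpredict. Base expectations on measurements of the exact strain, keep other products as candidates, and include additional isolates.

2. Production varies with nutrients and age, so one culture can miss it. Use LB, tryptic soy and glucose–glutamate media, sampling from about 8 to 72 hours.

3. Products divide unevenly between cells and liquid, so measure supernatants separately from surface extracts made with 50% acetonitrile containing 0.1% trifluoroacetic acid. Search surface extracts for pumilacidins (a 14 Da ladder around m/z 1050–1150), plantazolicin (1336.5) and lichenicidins (3021 and 3250). Search supernatants for fengycins (1450–1550) and bacillibactin (883.4, with adducts at 905.4 and 921.4). Bacillibactin is common across species, and a supernatant showing it alone cannot rule out pumilacidin.

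4. Only ions within the scan are recorded. Cover at least m/z 800–3500 in positive reflector mode with cyano-hydroxycinnamic acid matrix.

5. Unrelated substances can share a mass. Check medium blanks, adducts at +22 and +38 Da, and fragmentation, leaving unmatched peaks unnamed.

6. A failed preparation, a wrong organism and a nonproducer can all leave the same gap. Run a confirmed producer alongside to test the first, and use protein fingerprinting to test the second. If both pass and the gap persists across media, times and fractions, report the product as not detected under those conditions.

This reasoning cannot exclude traces, and too few strains have been examined to give a deficiency rate. Some type strains, including that of B. velezensis, make all three major lipopeptide families, so each needs its own check.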